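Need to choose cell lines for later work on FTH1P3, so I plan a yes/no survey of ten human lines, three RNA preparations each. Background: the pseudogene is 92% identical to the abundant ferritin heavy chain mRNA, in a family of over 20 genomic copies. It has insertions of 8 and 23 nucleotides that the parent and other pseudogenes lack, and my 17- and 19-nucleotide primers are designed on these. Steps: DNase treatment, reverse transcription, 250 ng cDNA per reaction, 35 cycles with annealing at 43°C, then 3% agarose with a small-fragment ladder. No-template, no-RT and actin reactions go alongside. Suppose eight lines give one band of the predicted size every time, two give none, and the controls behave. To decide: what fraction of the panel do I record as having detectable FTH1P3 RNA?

I'll follow the RNA from the cell to the band. Extraction recovers FTH1P3 transcripts along with far more ferritin heavy chain mRNA and some genomic DNA. That DNA matters because a processed pseudogene gives the same product as its cDNA. However, enough DNA surviving DNase to give a consistent band would also give one without reverse transcriptase, and those reactions are clean.

Reverse transcription then copies the parent and any transcribed relatives too, so I wonder whether annealing at 43°C lets them masquerade as FTH1P3. The 92% overall identity is not the relevant figure, because the primers sit on insertions that those templates lack. The primer on the 8-nucleotide insertion might find a partial match through its flanking bases, but the one on the 23-nucleotide insertion should have little or no corresponding site. One primer misfiring gives only linear copying. A false band needs both to prime, facing each other at a spacing that mimics the predicted size on a 3% gel. Nor is 43°C extraordinarily low for primers this short. The two negative lines help as well: they almost certainly contain plenty of parent mRNA, yet give nothing. Cross-amplification is therefore an unlikely explanation, although sequencing one band would be a cheap confirmation.

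Going the other way, I could lose a rare transcript during extraction or leave it uncopied during reverse transcription. Actin excludes gross failure, but not a few missed molecules. With 250 ng of input, 35 cycles and three concordant preparations, anything missed is probably very scarce, and that fits a score of undetectable without proving absence.

I would record eight of ten lines, or 80%, as having detectable FTH1P3 RNA, list the other two as not detected under these conditions, and choose lines for later work from the eight.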